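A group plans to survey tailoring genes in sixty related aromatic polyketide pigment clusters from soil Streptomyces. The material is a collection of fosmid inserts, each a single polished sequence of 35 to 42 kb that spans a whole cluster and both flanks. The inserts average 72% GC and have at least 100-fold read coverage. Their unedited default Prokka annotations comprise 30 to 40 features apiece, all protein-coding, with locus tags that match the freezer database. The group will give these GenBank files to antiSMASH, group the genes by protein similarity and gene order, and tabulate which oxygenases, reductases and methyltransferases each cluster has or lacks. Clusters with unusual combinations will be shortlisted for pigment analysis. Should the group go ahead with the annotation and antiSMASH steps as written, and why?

Since the table will record absences, I first ask whether a real gene could disappear between the insert and the final comparison. antiSMASH normally uses the coding features supplied in a GenBank file, so anything Prokka omits could later look like an unusual tailoring combination.

Could the sequence itself lose a gene? Frameshift errors or contig breaks could do that, but these are single polished sequences with at least 100-fold coverage. Prokka does not call genes running off the ends, but both flanks are present, so that should affect only neighbors of the cluster.

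Next I wonder about gene calling. At 72% GC, long spurious reading frames are common, and 35 to 42 kb offers little material for self-training. However, Prokka switches to Prodigal's pretrained metagenomic models for inputs this short, and those cover high-GC DNA. Finding 30 to 40 genes per insert also fits the usual Streptomyces density of roughly one per kilobase. That cannot exclude an occasional missed small gene or misplaced start, but it argues against widespread loss of enzymes.

Could a correctly predicted gene then be discarded? Prokka can remove coding predictions that overlap RNA features, so a false RNA call could erase an oxygenase. But these files are unedited and every feature is protein-coding, so there is no such call to have displaced anything.

Further downstream, I would worry about Prokka's many "hypothetical protein" labels if the comparison depended on product names. Here antiSMASH searches the proteins with its own profiles, and the group compares similarity and gene order, so poorly named genes still count. Reannotating would offer little gain while risking the link to the freezer database.

I would go ahead with both steps as written. I am fairly confident that they will recover the tailoring genes well enough to support the shortlist.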